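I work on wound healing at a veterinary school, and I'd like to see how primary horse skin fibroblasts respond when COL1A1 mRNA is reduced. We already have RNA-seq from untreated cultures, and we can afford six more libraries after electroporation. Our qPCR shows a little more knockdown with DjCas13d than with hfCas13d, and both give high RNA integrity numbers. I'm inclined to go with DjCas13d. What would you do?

Look up COL1A1 in your untreated data, and choose hfCas13d if it ranks in the top 5%, as is likely. Plentiful targets make DjCas13d attack other RNAs, potentially skewing hundreds of genes while integrity numbers stay high. You should get far fewer spurious changes with hfCas13d, which justifies slightly less knockdown. Run three targeting and three non-targeting libraries.

Evidence across labs is mixed and may not transfer to horses. Beforehand, measure an untargeted fluorescent reporter with each enzyme at 24 to 48 hours. Targeting/non-targeting ratios repeatedly under one suggest bystander cleavage.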